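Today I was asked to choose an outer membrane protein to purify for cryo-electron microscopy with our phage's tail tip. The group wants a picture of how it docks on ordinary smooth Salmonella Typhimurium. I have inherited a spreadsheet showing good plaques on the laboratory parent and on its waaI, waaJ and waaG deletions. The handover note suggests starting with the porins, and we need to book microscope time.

Before choosing a porin, I need to know whether smooth cells are infected through one. Each of those deletions takes O-antigen away along with part of the core. That could uncover a protein the phage normally never reaches, so the spreadsheet might look identical if a core sugar were indispensable in the parent. I could spend months solving the wrong complex.

I need ΔwaaB, which loses the branch galactose while keeping O-antigen, and a complemented version. I'll check the ladder on a silver-stained gel, because sparse O-antigen could reopen the protein route. I'll divide titres on these strains by the parent's, and titres on the truncations by that on ΔwaaL.

Nobody measured binding, either. I'll calculate 1 − (supernatant titre / cell-free control titre) for everything, including the strains that plaque well.

If ΔwaaB resists and restoring the gene restores infection, our sample should include lipopolysaccharide carrying that galactose. If it stays sensitive, I've excluded just one sugar. I don't know how common these alternative routes are, so I'll also delete any candidate porin from both smooth and rough cells before ordering its purification.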